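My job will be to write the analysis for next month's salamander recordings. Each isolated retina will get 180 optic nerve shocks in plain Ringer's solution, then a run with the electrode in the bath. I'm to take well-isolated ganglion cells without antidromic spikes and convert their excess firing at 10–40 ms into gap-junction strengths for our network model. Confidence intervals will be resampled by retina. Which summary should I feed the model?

Cells from one retina aren't independent, but resampling by retina deals with that. I'm less comfortable turning the size of a response into the strength of a link that we never interrupt. If a stimulus also lowers the threshold for responding, the calculation silently books that as transmission.

Our nerve shocks could do so without producing antidromic spikes, and the bath run would still be blank. Any summary of those excess spikes could then make the model far too strongly coupled.

In salamander, this early firing withstands a blocker that takes away the later suppression. A passing change in intrinsic excitability may contribute, though chemical excitation and efferent fibres remain possible.

I'll have the code report excitation and suppression separately, out to 640 ms, for cells above 1 Hz. I'll also ask for another 180 shocks on the same cells in 100 µM meclofenamic acid, with loss of suppression as the sign that it worked. Surviving excitation won't be converted into coupling. If the drug run can't be added, I'll label the output "firing dependent on nerve stimulation" and leave the model's coupling strengths unfitted.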